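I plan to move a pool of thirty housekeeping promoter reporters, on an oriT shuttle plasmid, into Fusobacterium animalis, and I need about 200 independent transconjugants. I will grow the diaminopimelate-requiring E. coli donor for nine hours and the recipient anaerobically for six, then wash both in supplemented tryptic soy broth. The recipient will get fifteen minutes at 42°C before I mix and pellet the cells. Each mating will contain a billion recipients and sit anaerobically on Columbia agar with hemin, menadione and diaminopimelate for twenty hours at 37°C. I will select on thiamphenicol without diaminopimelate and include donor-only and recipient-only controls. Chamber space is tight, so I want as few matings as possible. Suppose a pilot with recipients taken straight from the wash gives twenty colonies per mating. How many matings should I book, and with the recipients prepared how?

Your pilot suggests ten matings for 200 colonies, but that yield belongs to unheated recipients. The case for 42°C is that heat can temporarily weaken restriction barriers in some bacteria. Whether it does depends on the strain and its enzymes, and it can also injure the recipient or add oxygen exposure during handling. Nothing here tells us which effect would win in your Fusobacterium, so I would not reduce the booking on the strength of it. The stress that helps differs between organisms, and finding it is a matter of trial. For F. animalis, it has been found experimentally that ethanol can give around four times as many transconjugants per recipient, while 42°C offers no clear benefit. Why it works is unsettled, and it is not established across strains.

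That changes the preparation I would use. Give the recipient alone fifteen minutes in 12% (vol/vol) ethanol in place of the heat, wash it, and then mix, pellet and mate as planned. At up to about eighty colonies per mating, three matings could pass 200, and a fourth gives room for a weaker response. Two hundred independent transconjugants from an even pool would very probably include all thirty promoters.

Confirm the gain beforehand by mating ethanol-treated and untreated halves of a recipient culture and counting the total colonies from each. Genotype the final colonies as well, since siblings or an uneven pool could leave some reporters missing. Plan on four matings with ethanol, and increase that number only if the treated half yields fewer than about sixty colonies per billion recipients.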